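**Timing Nodal inhibition in medaka embryos**

Medaka embryos can disintegrate when given a Nodal inhibitor before the blastula stage, so copying the cleavage-stage dosing used in zebrafish risks losing the clutch. The evidence is thin and limited to the Cab strain. The cause is unknown: young embryos may be especially sensitive, or the amount of drug or solvent may be to blame.

For a workable recipe, separate the eggs with forceps and raise them in 24-well plates at 28 °C in 17 mM NaCl, 0.4 mM KCl, 0.27 mM CaCl2 and 0.65 mM MgSO4. Add SB-505124 to 7.5 µM at the blastula stage (stage 11). Image every 5 minutes from 8 to 45 hours after fertilization, since reliable scoring must wait until late segmentation. Expect somite loss, severe central nervous system defects and frequent cyclopia. This recipe leaves any pre-blastula signaling uninhibited, and it shouldn't be assumed to be optimal or to block Nodal completely.

The defects match the known effects of Nodal loss and are similar in zebrafish and stickleback. In general, a pathway's phenotype is more likely to transfer between species than a drug's tolerated dose and timing, which may also change with strain or inhibitor. For stickleback, a workable recipe is to incubate at 16 °C until 20 hours after fertilization, add 15 µM SB-505124 at stage 10, and image for 120 hours at 15–18 °C. Whether stickleback need the delay isn't established.

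To test earlier dosing, give medaka siblings 7.5 µM SB-505124 or matched solvent from the 4-cell stage or stage 11. Score survival and defects at 45 hours. If controls die, fix solvent or handling. If only the early drug group dies, start at blastula or try lower doses. If both drug groups survive with the expected defects, either timing works.

Cleavage-stage dosing remains right for zebrafish, where SB-505124 from the 4-cell stage reproduces the Nodal mutant phenotype in the TE strain. With medaka or a similar fish that lacks an established protocol, waiting a few hours costs less than losing a clutch. Start at the blastula stage, and pilot an earlier start only if your question depends on it.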